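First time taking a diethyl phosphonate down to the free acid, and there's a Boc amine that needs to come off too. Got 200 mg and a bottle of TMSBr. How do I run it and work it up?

TMSBr will usually do both jobs, as the HBr released on workup finishes off the Boc. Try a tenth of the scale first, since the ethyl bromide formed can irreversibly ethylate the amine. Dry your substrate by evaporating from toluene, then dissolve it in 3 mL of dry DCM under nitrogen. Cool in ice and add 8 equivalents dropwise, about 0.6 mL for 200 mg at a molecular weight of 350. It's corrosive and moisture sensitive, so use the hood and a reasonably fresh bottle.

Stir overnight at room temperature, then quench a drop in methanol for LC-MS. Peaks 28 or 56 above the product usually mean ethyl esters remain, so add another 4 equivalents and give it another day. A persistent +28 with a methylene near 3.2 ppm suggests N-ethylation. In that case, run the rest in acetonitrile with 3 to 4 equivalents each of 3-mercaptopropyl silica and triethylamine as a trap. Filter, wash the silica with aqueous methanol, and desalt by ion exchange after workup.

Evaporate through a cold trap and chase twice with toluene. Add 5 mL of cold 9:1 methanol and water, stir for an hour at room temperature and concentrate to get the hydrobromide. If Boc survives (+100), an hour in 4 M HCl in dioxane removes it. Skip extraction and silica chromatography, since the product will stay in the water or stick to the column.

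The salt is often a gum. For a solid, dissolve it in 2 mL of ethanol, add about 0.4 mL of propylene oxide (volatile and carcinogenic) and stir until the zwitterion precipitates. Collect it and wash with cold ethanol and ether. If it won't precipitate, evaporate and lyophilise from water.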